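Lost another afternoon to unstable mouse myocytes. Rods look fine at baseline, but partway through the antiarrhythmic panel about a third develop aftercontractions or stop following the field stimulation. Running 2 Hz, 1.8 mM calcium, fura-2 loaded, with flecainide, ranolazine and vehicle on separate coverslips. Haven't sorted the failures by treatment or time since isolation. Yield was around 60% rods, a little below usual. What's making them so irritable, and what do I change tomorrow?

Most likely they're calcium overloaded, with a marginal isolation leaving them less tolerant of prolonged pacing. Lost capture may be a separate drug effect, since flecainide and, to a lesser extent, ranolazine raise the stimulation threshold. Fura-2 loading and UV damage come next.

Sort today's failures by treatment and cell age first, scoring the two types separately. Aftercontractions in vehicle that worsen through the day implicate the prep. Quiet, drug-treated cells that resume following at higher voltage point to sodium channel block. If unilluminated cells elsewhere on the coverslip stay healthy, suspect the light.

Tomorrow, restore calcium stepwise over 20 to 30 minutes, hold cells at room temperature and record in 1.2 mM calcium within about five hours. Load 1 µM fura-2 AM for 10 to 15 minutes, allow 20 for de-esterification and shutter between recordings. Pace with biphasic pulses at 1.5 times threshold under continuous perfusion, rechecking threshold in drug. Require five stable minutes before dosing, and rotate treatment order so one drug doesn't always get the oldest cells.

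Run a full-length vehicle coverslip first. If it still fails, drop to 1 Hz for the day, then work on faster cannulation and slightly shorter digestion at the next isolation.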